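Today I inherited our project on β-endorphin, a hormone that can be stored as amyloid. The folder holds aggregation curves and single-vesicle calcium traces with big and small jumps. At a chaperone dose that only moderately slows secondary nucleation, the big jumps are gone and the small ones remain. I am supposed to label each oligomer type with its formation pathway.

That is too much suppression for so modest a kinetic change. I may be seeing primary oligomers silenced after assembly, with the true secondary product still visible as small jumps. I need separate time courses to see which type precedes fibrils. Then I will bypass primary nucleation with 2% seeds, which should favour secondary products, and try an unrelated secondary-nucleation blocker, which should selectively deplete them. Spiking chaperone into already aggregated samples will test silencing directly. I cannot assume this hormone behaves like Aβ42, so the labels wait until my own checks agree.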